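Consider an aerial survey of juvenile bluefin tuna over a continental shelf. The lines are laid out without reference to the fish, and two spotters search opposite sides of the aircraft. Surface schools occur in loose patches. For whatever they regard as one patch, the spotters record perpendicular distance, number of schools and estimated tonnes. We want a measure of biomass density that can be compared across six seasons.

Let visible biomass have mean density D. Along lines of total length L, a distance band of width Δ covers area 2ΔL. Because the lines are independent of the fish, its expected recorded biomass is

E[B(x)] = 2ΔLDg(x),

where g(x) is the fraction detected at distance x.

Now let spotters package that biomass into sightings averaging m(x) tonnes. The number of sightings is approximately

n(x) = 2ΔLDg(x)/m(x).

If they split patches near the line and lump them farther out, m rises and n falls even when g is constant. A detection function attributes this to missed small patches, and a size covariate cannot tell the explanations apart. Dividing each sighting by its fitted probability p then inflates biomass by Σ(B/p)/ΣB. A false p of two-thirds would add half.

However, m does not appear in E[B(x)], and the same argument holds for total schools. The procedure follows.

1. Plot total biomass and total schools in equal bands, pooled and by season, beside sighting count and schools per sighting. Use individual school positions if recorded. Bootstrap transects to judge whether a decline could be hidden.

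2. Falling totals imply falling g, so restrict the width or model detection, ideally for individual schools with a biomass covariate.

3. Flat totals out to w suggest constant g. Summing the bands gives the strip estimator ΣB/(2wL). Bootstrap its interval and check its stability at smaller w. Counting whole patches that straddle w raises absolute density, but is acceptable in a consistent index.

4. Biomass equals sightings times biomass per sighting, so standardize each factor. Calibrate spotters using independent estimates of shared schools and within-flight counts. With log links, fit a gamma model for size and a Tweedie model for counts, the latter offset by log effort and log observer efficiency. Choose weather terms by AIC, check simulated residuals and use random space-time interactions for sparse strata. Multiply predictions at common conditions, sum by area and propagate both uncertainties.

The estimator measures Dg, and a constant g need not equal one. Without sighting probability and surface availability, the result is a relative index.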